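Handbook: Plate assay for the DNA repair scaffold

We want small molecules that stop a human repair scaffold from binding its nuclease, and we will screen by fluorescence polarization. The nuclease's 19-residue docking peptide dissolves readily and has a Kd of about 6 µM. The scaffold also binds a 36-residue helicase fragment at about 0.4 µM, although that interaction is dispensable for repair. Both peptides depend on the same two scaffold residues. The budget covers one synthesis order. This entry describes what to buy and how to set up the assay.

Most people would first put fluorescein on the nuclease peptide, since that is the interaction to be blocked. However, 1 µM scaffold would bind only about 14% of it, and adding protein to rescue the signal wastes material and makes inhibitors look weaker. Labeling could also leave it insoluble, wherever the dye sits.

1. List the partners that may share the site. Dependence on the same scaffold residues points to the helicase. Its dispensability in cells is irrelevant to its usefulness as a tracer.

2. Label the tightest binder likely to stay soluble, here the helicase fragment, keeping all 36 residues because trimming may cost affinity. Buy the nuclease peptide unlabeled. A labeled version is an optional extra, since your only order should not depend on it.

3. Check tracer solubility, which cannot be reliably predicted, by comparing fluorescence before and after centrifugation. Then measure its Kd using a scaffold construct free of segments that could cover the site.

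4. Set total protein to P = Kd × f/(1 − f) + f × L, with L the total tracer and f the bound fraction, about 0.5. If Kd remains 0.4 µM, then 0.04 µM tracer needs 0.42 µM scaffold. This gives a useful signal that inhibitors can still reduce.

5. Add unlabeled nuclease peptide up to about 120 µM, twenty times its expected inhibition constant. A sigmoidal drop toward free-tracer polarization validates the tracer and provides your positive control. Fit the full competitive equilibrium, because the IC50 overstates the constant.

6. Verify the affinity ranking by calorimetry to check for dye effects. Absolute values may differ, so use polarization to set concentrations, and recheck them in plates containing DMSO.

7. Confirm hits by nuclease pull-down, since competing partners need not make identical contacts. Hits may also block the helicase, and compounds that block only the nuclease may go undetected.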